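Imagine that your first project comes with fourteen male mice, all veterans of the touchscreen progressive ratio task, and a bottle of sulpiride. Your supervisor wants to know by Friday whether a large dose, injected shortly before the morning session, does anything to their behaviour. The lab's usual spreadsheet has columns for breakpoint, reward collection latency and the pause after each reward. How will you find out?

Record beam breaks per minute at both ends of the chamber while the mice work. You need them because sulpiride at 100 mg/kg, given 20 minutes beforehand, cuts activity by roughly 30% without clearly shifting anything in that spreadsheet. Other regimens can lower breakpoint too.

For each mouse and each measure, subtract vehicle from drug, divide by vehicle and multiply by a hundred. Compare those changes with confidence intervals. If only activity falls, tell your supervisor that this dose and delay reduced activity with no detected change in task performance.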